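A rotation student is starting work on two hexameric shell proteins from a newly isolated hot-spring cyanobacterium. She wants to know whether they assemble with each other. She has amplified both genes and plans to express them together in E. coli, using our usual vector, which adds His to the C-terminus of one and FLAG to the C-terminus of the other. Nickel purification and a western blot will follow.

The vector puts both tags at the same end of an untested pair. That arrangement can hide association. Synechocystis CcmK4 appears to be proteolysed when tagged C-terminally, and is best paired as an N-terminal His bait with C-terminally FLAG-tagged CcmK3. Opposite ends are not a universal rule, so screen each new pair.

1. Express each protein alone with a short tag at either end, to reveal extra bands and insolubility. Keep insoluble versions, because a partner may rescue them.
2. Co-express all four combinations of tag positions in parallel. This matters most, since single expression cannot predict the partner signal. Give each gene its own T7 promoter and terminator, and induce with 0.2 mM IPTG for three to four hours at 37°C.
3. Include His-tagged bait with FLAG-tagged bait, to show what efficient mixing looks like.
4. Check each eluate for bait, because without it a blank blot says nothing about compatibility.
5. Adopt the arrangement with intact, abundant bait and the strongest FLAG band, so later constructs inherit a sensitive assay.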